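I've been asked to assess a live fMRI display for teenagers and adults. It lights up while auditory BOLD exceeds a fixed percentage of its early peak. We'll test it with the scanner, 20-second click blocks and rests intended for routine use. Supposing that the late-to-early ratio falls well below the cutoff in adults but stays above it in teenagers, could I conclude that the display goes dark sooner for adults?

I'm comparing groups on a ratio with several contributors, which usually invites crediting the wrong one. Short strides in mice with compressed spinal cords get read as weakness, for instance, when they probably sometimes reflect pain. Here, undershoots from successive clicks add up and pull down the plateau, so adults with deeper undershoots could look more adapted without being so.

But that error needs a claim about adaptation, and I'm making none. The display responds to the BOLD signal itself, under exactly the conditions I'm testing. A plateau lowered by undershoot switches it off just as surely as one lowered by adaptation. I'll calculate the usual ratios with confidence intervals and, given that result, report that the display goes dark sooner for adults.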